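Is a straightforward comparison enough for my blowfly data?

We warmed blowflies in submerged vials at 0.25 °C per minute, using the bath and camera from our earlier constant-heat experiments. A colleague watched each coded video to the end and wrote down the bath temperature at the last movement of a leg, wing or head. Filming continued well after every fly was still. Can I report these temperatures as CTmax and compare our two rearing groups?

Best answer: Values like these arise as a warming fly grows frantic, collapses, twitches and finally stops. Whoever or whatever detects that final twitch determines the critical thermal maximum (CTmax).

Trouble can arise when software makes the call using a noise threshold from constant-heat recordings. A bubble or flicker after coma can pass as movement. Such false detections probably explain why a tracker can overestimate CTmax on a ramp even though it misses twitches and scores static knockdown early. Automated endpoints therefore need checking against manual ones for each assay type.

Your endpoints came from a person watching body parts move. No threshold was involved, and an observer can tell a passing bubble from a kicking leg. Reusing the bath and camera does not change that.

Report the recorded temperatures as CTmax, with no downward adjustment. State the starting temperature, ramp rate and definition of last movement, and compare the rearing groups in the ordinary way, allowing for run if you had several.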